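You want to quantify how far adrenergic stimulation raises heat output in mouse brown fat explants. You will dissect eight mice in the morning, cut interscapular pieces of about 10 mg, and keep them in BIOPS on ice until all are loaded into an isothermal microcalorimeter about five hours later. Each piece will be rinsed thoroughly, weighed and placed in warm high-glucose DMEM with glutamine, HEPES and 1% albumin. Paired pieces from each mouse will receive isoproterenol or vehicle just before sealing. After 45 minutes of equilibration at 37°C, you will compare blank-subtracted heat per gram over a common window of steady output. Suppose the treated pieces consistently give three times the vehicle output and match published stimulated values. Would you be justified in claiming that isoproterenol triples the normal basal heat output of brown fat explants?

The claim rests on a ratio, and its two halves have different support. Pairing pieces within each mouse controls for differences between animals, while blank subtraction and a common window after equilibration deal with heat from the medium and from loading. Weighing errors in 10 mg pieces would add scatter, but hardly a consistent threefold difference. Oxygen supply matters in a sealed vial, although steady output argues against progressive depletion, and agreement with published stimulated values makes a severe shortfall unlikely.

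That agreement says nothing about whether my vehicle pieces are normal. They will have spent five hours ice-cold in BIOPS, a solution that mimics the cytosol and is designed to preserve mitochondria for respirometry, typically in permeabilized tissue. Preserving mitochondrial capacity is different from preserving the resting metabolism of intact cells. Cold slows the ion pumps, and a potassium-rich medium with almost no free calcium further disturbs the gradients they maintain. Thorough rinsing removes the buffer, but I have no evidence that 45 minutes of warmth restores the cells' original state.

Could basal output change while stimulated output looked right? In brown fat it could, because resting heat depends on ATP turnover and residual adrenergic tone, whereas strong stimulation releases fatty acids that activate UCP1 and draw on a large reserve capacity. Suppose fresh tissue gave two units at rest and three when stimulated. If storage lowered the resting value to one and spared the reserve, a 1.5-fold response would appear threefold. All eight mice would agree, because every piece was stored alike, and a depressed baseline could be perfectly steady. I do not know that storage does this, or even the direction of any shift, but my design cannot detect it.

I would be justified in reporting a tripling in explants stored for five hours in cold BIOPS, but not a tripling of normal basal output. Before making that broader claim, I will compare promptly loaded and stored pieces from the same mice, each with vehicle and isoproterenol.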